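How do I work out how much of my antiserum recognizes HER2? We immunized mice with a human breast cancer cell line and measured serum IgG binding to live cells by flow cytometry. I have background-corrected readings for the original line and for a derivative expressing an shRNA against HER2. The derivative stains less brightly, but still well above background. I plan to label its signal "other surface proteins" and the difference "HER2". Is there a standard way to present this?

Establish your baseline before labelling anything. An shRNA usually leaves some protein on the surface, and antibodies bound to that HER2 would land in your "other" category.

The best fix is to stain a matched HER2 knockout alongside both lines. If P is the original line, K the shRNA line and T the knockout, report (P − T)/P for HER2 and T/P for other targets. Your current calculation, (P − K)/P, is a conservative estimate, and (K − T)/P estimates what it misses.

Malaria serology has the same difficulty. Roughly half the IgG binding to a var knock-down appears to be against remaining PfEMP1. There, trypsin at about 10 µg/mL can strip the residue while reportedly sparing RIFINs, which are cleaved at 1 mg/mL.

Neither that proportion nor that dose can be assumed for HER2. If you try a protease instead of a knockout, titrate it on intact shRNA cells, confirm HER2 loss with an antibody to its extracellular region, and check that other surface proteins survive. If no dose is selective, you need the knockout.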